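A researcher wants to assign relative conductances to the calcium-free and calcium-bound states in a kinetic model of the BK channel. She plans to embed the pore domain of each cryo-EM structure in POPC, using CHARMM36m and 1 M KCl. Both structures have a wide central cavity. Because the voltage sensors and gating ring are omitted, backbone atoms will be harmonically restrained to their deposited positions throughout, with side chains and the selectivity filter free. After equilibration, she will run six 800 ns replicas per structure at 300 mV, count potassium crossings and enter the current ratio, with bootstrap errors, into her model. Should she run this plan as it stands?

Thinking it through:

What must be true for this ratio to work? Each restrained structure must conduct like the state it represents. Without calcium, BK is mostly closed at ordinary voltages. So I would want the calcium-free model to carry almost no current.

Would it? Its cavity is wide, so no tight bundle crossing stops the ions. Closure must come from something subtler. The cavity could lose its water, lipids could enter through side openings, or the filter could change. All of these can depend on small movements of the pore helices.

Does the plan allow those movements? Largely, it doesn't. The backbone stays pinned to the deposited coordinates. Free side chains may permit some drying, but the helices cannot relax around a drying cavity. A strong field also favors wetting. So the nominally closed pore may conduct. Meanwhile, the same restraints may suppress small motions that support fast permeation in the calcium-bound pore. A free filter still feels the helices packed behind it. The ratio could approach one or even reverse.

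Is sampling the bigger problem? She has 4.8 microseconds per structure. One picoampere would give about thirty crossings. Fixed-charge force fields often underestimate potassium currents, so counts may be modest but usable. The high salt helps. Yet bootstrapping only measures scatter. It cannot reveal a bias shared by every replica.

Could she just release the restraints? A truncated pore might drift, but the calcium-bound structure tests for that. If both collapse, truncation is suspect. If both stay wet, she has no demonstrated closed state. If only the calcium-free pore tightens slightly and dries, the restraints were holding it open.

I expect the last outcome, since pinned inner helices cannot move inward to expel water. The sizes are a finding from simulation experiments, on limited evidence, rather than a deduction: restrained calcium-free BK can conduct about as well as the open state, while release can cut its current roughly tenfold. Her model could therefore inherit a closed state that looks open.

So she should not run it as it stands. For both structures, she should equilibrate with restraints for about 50 ns, remove them all, and relax without voltage for at least 200 ns, until cavity water counts and inner helix distances plateau. After checking that both tetramers are intact and lipids have not invaded the cavities, she should run her replicas unrestrained and take the ratio from those.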